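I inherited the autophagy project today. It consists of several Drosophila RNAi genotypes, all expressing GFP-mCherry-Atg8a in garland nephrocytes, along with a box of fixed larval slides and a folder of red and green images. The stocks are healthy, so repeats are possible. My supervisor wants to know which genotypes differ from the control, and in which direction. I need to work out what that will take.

Above all, I must score overall green fluorescence per cell and remember that darker means more autophagy. The likely explanation is that these cells break the reporter down almost as soon as it is delivered, so it only piles up when the pathway stalls.

That is why my fat body habits won't transfer. I can't expect big vesicles to count, and picking out bright objects might put a stalled genotype at the top. Red won't rescue the analysis either. Freed mCherry may linger in clumps, which makes both red-only area and channel ratios untrustworthy.

Since I am inferring destruction from what remains, production has to match. I'll go through the records for driver, temperature and UAS copy number. I also need a neutral RNAi, Tor RNAi as an inducer and Atg5 RNAi as a blocker, ideally with Tsc1 RNAi as a second, indirect blocker. If those are missing, I'll repeat the crosses together. They will define a single acquisition setting that detects the weakest cells without clipping the strongest.

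Then I'll draw around each cell at the level of the nuclei, take its mean GFP and subtract background. The three brightest representative cells will give one average per animal. Dividing that by the average of the neutral animals gives relative GFP, with values under one suggesting induction and values over one suggesting inhibition. My n for each comparison with the control is animals, initially five to ten per group.

Can I trust it? The evidence is thin and other groups' findings vary, so I need to see Tor go down and Atg5 and Tsc1 go up on my own slides. Even then I won't have a degradation rate, and growth or translation could fool me. Any dim hit should brighten with added Atg5 knockdown and leave ordinary GFP unchanged. I'll book electron microscopy to confirm the ones we care about.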